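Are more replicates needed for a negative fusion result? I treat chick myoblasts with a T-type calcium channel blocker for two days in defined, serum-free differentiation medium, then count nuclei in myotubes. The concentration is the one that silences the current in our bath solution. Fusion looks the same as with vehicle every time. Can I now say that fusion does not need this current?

A concentration that silences a channel in bath solution can block far less in culture medium, even without serum and within minutes. More replicates cannot reveal this. It may not affect your drug, so check directly.

Incubate several concentrations in differentiation medium for 15 minutes, and with myoblasts for two days. Apply them under voltage clamp, with drug-free medium as a control, and calculate percentage block as 100 × (1 − treated current / untreated current). Score fusion at doses that include one retaining strong block. Until that block is shown, your negative is inconclusive.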